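An intact sugar attachment site is easily mistaken for an occupied one. In cell-free translation, disabling a protein's export motif with acidic residues can also leave the adjacent site bare, perhaps through poorer enzyme recognition. The supposed export mutant then has two faults.

The gene regulator YAP offers another example. Its standard mutation for removing the partner TEAD also weakens association with SRF, making SRF-dependent responses look TEAD-dependent. Either mutant's name conceals a second loss.

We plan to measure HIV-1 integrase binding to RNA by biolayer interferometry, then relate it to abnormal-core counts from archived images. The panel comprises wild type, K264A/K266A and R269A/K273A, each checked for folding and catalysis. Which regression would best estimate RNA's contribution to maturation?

No regression separates functions that fail together, and the measured one absorbs the effect of both. Here, binding to INI1/SMARCB1 is the hidden variable, like the sugar or SRF, so the slope risks exaggerating RNA's role.

Both double mutations reduce INI1 and RNA binding comparably, because the partners need the same residues. Folding and catalysis cannot disclose this. Before fitting:

1. Assay each C-terminal domain against both TAR RNA and INI1 183–304, at about 100 mM NaCl.
2. Validate the instrument with W235F, which should retain both, and W235E, which should lose both.
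3. Calculate retained binding as (mutant − background)/(wild type − background).
4. Where both decline, report dependence on the shared surface, without an RNA-specific coefficient.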